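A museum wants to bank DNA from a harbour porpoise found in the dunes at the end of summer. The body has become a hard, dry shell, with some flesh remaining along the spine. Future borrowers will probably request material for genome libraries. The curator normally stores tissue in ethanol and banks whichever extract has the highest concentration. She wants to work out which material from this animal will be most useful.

Start with what concentration measures, which is DNA mass per volume. Cutting one 50,000-base molecule into a hundred 500-base pieces leaves that mass unchanged. The strongest extract therefore need not contain the longest molecules.

Next, consider each tissue's history. Skin is rich in cells and tends to give abundant, pure DNA, but it has faced months of possible sun and weather. Muscle gives less DNA, but it lay covered while drying slowed its decay. This probably explains why yield can favour skin while integrity favours muscle. Storage matters too, since such muscle can keep longer fragments frozen than in room-temperature ethanol.

It follows that the curator should cut deep muscle from beside the spine, bag it without ethanol, and hold it at −20 °C. Total DNA is roughly yield per extraction multiplied by the number of extractions, so taking several portions should make up the shortfall.

The supporting evidence comes from dolphins and is sparse and inconsistent. She should also keep skin in ethanol and compare fragment sizes by electrophoresis before deciding what to bank.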